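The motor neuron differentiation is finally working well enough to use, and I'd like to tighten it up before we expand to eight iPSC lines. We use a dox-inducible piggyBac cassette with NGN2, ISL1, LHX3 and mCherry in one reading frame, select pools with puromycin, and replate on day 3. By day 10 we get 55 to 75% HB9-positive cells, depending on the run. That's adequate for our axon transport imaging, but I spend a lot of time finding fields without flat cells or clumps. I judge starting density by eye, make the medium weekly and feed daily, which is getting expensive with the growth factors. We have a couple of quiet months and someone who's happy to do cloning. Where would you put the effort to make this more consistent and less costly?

I'd put the effort into more uniform starting cells and counted seeding. Flat cells usually reflect weak or silenced cassette expression, while clumps point to density, dissociation or coating.

- Check mCherry on day 2 and in the flat cells. If they're negative, try stronger puromycin selection before banking, and start runs from early-passage vials.
- Seed counted single cells with ROCK inhibitor. Compare 25,000, 50,000 and 100,000 per cm², then strain and count again at replating.
- Try 40 µM BrdU for 24 hours at replating to suppress dividing cells, checking that transport is unaffected.
- After replating, test half changes every two or three days, then halved growth factor concentrations. Add dox and factors fresh from aliquots.

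If negative cells persist, use your cloner to move the cassette into a CLYBL or AAVS1 safe-harbor donor. That fixes copy number and position, but means editing and validating eight lines, so pilot it in one. I'd keep the reading frame as it is, since it already makes the neurons you need.

Try the culture changes on your best and worst available pools over three runs, scoring HB9 percentage and usable fields per dish. If those are consistent, skip the cloning and spend the remaining time banking all eight lines.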